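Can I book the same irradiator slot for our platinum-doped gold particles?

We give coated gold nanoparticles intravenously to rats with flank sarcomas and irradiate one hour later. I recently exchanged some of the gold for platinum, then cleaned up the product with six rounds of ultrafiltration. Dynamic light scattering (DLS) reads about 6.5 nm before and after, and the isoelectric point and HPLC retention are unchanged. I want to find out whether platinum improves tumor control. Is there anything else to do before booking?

Best answer: Hold the booking until you have a new time course. Ultrafiltration can remove the smallest particles, and around 6–8 nm, kidney filtration drops steeply with size. DLS weights diameter to the sixth power and can miss a 1–2 nm shift. Despite your three matches, the product could still be circulating at one hour, sensitizing healthy tissue.

Run both materials by Taylor dispersion with ICP-MS detection, fitting summed Gaussians to separate fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance. Diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Even if the sizes agree, give each material at treatment dose and sample at least three tumor-bearing rats at each of 1, 4 and 24 hours and 7 days. Measure gold and platinum in blood, tumor, kidney, liver, spleen and tissue in the beam. For each material, irradiate when blood and neighboring tissue levels have fallen while tumor content remains high.

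If those times differ, add matched-interval groups before crediting platinum.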